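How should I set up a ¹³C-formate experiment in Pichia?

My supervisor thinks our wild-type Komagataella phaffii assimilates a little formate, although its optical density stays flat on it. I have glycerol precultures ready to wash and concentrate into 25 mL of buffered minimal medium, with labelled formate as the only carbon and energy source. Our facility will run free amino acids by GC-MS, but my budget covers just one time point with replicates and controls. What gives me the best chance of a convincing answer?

The natural first attempt is to keep adding tracer for three days or more so that label piles up. You should instead harvest at about 24 hours, while the cells are still consuming formate.

Free amino acids can lose label as they turn over. Oxidising formate gives only one NADH, and assimilating it takes both ATP and reducing power. The cells probably run short of energy, stop assimilating, and refill their pools from old, unlabelled biomass. By day three, expect weaker labelling in most pools despite top-ups, although methionine may hold up.

1. Split the washed cells between replicate flasks containing 30 mM labelled or unlabelled formate.
2. Measure what remains every 5 to 12 hours, then top back up to 30 mM.
3. Each time, work out q = (concentration after the previous feed − concentration now) / (hours elapsed × cell density). Harvest at 24 hours, or sooner if q plunges.
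4. Put the cells into 60% methanol at roughly −27 °C, filter them promptly, and extract them in hot 75% ethanol.
5. Ask the facility to correct for natural isotopes in everything except the amino acid's own carbons. Divide each corrected isotopologue area by the sum for that fragment.
6. Use only fragments whose controls lie within 5% of the theoretical pattern. Calculate control M+0 minus sample M+0, where M+0 is the fraction with no ¹³C. The difference must beat both the measured control error and the spread between replicates.
7. Look at serine and methionine first, especially fragments missing the carboxyl carbon. Label in these argues for direct incorporation, whereas carboxyl label alone might be recaptured ¹³CO₂.

The evidence is thin, so 24 hours is a working choice, and starvation has not been confirmed directly. If more money turns up, add a 2-hour sample for entry points and a late one to see how much your cells lose.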